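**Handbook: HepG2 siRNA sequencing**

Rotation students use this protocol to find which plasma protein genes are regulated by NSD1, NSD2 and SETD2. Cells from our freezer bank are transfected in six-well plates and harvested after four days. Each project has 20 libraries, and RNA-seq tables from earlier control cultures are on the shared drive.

A knockdown reveals targets only if the enzyme is present. HepG2 has almost no NSD1 mRNA, about 1% of TBP or less, so expect only off-target effects and noise from that arm.

1. Calculate each target's parts per million of the protein-coding total, because values below roughly 1 suggest absence.
2. Check your thaw by RT-qPCR and western beside expressing cells, because published phenotypes cannot vouch for our stock.
3. Reassign libraries from undetectable targets. Keep any whose correctly sized band disappears on knockdown, since low RNA can still yield protein.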